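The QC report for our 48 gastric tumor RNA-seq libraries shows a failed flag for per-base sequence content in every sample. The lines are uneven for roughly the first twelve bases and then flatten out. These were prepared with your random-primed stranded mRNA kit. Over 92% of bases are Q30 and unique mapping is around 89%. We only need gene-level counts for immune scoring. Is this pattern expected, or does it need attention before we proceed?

This pattern is expected, and you can proceed. Random priming isn't perfectly random, so the first twelve or so bases have a biased composition. FastQC assumes an even composition and therefore routinely fails good RNA-seq libraries on this check.

There's no need to trim those bases, since that would only hide the flag without changing which fragments were captured. Your Q30 and unique mapping rates are both good, and a bias shared by all 48 libraries has little effect on comparisons between them.

When generating counts, confirm the strandedness setting on one sample with RSeQC's infer_experiment.py, because choosing the wrong direction discards most of your reads.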